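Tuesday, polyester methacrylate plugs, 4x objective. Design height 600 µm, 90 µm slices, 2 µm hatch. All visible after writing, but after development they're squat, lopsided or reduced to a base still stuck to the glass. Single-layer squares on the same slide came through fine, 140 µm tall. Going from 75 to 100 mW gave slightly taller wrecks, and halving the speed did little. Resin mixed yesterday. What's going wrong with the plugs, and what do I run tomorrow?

My best bet is that the slices are too far apart. The 140 µm squares suggest overlap, but probably only each voxel's core cures firmly, leaving joins that fail in the developer. Usable spacing can be several times smaller than single-layer height, and more power or slower scanning is unlikely to compensate. With an air objective, the resin's refractive index can also stretch 90 µm steps to about 135 µm unless corrected.

Tomorrow I'll check the index correction, then run full-height plugs with 10, 20, 30, 45, 60 and 90 µm slices at 75 and 100 mW, keeping the original speed and hatch. The limit depends on the resin, so I'll develop as usual and measure them side-on. I'll use the coarsest spacing giving sound plugs near 600 µm, since finer slices can overgrow, then raise the speed to recover time.

If all fail, I'll suspect dose loss with depth or soft polymer swelling in the developer. A 200/400/600 µm height series, watched during development, should separate those. Depth loss calls for ramping the power, and swelling for a shorter, gentler wash.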